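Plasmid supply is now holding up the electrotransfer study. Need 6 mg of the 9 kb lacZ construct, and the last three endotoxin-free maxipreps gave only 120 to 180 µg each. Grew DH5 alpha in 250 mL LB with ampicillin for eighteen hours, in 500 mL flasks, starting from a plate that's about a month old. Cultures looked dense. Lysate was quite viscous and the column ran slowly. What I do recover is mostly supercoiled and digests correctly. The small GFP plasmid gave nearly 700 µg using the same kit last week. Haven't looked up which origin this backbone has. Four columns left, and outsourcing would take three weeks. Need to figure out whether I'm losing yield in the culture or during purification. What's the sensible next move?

My best bet is a low-copy backbone, made worse by overloading the lysis. Your 0.5 to 0.7 µg/mL fits a pBR322-type origin, while viscous lysate and slow flow suggest excess biomass or genomic DNA carryover.

Look up the origin today and test before using another column. Grow a fresh transformant in 100 µg/mL carbenicillin for 14 to 16 hours, using 250 mL in a 1 to 2 L flask. Miniprep 2 mL alongside a GFP culture, compare on a gel and freeze the remaining pellet.

- Around 3 to 5 µg per mL of culture means growth is now fine. Process the pellet within the kit's biomass limit, saving cleared lysate, flow-through, wash and eluate to locate any loss on a gel.
- Under 1 µg/mL with a low-copy origin means you need more culture, roughly 10 L at present yields. Overnight amplification with 170 µg/mL chloramphenicol can reduce that for pBR322-type plasmids lacking chloramphenicol resistance.
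- Under 1 µg/mL with a pUC origin suggests plasmid loss or insert burden. Screen several colonies or try NEB Stable.

Four typical 500 µg columns will give only about 2 mg regardless, so order an endotoxin-free giga kit now. Scale the lysis buffers to pellet weight and mix gently. If the minipreps stay poor, start outsourcing in parallel.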